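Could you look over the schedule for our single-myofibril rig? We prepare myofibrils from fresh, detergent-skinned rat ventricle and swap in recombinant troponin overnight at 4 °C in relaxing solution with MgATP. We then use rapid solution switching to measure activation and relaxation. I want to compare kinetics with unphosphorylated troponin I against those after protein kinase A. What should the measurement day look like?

Begin the day by removing phosphate. Your myofibrils probably carry kinases that modify incoming troponin even at 4 °C, which would shrink your contrast.

Once exchange is finished, wash into rigor buffer free of ATP and EGTA, with 1 mM MnCl₂. Give them 3,000 units/mL lambda phosphatase for one room-temperature hour, then three ten-minute relaxing washes. Measure baseline kinetics immediately, and add your kinase afterwards. Other proteins lose phosphate too and may contribute to the response. I am extrapolating from trabeculae, so verify less than 0.1 mol Pi/mol with Phos-tag.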